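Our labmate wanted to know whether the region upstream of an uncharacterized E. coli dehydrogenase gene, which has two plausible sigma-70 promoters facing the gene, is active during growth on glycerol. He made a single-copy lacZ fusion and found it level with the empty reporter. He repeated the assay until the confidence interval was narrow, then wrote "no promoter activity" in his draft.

His interval is narrow around a comparison that may be biased. The region could lower the reporter's background while its promoters add back just as much. The draft should say "indistinguishable from the empty reporter; weak activity unresolved."

To settle it, he should change the −7 thymine to adenine in each −10 element, singly and together, and assay everything in parallel. Only the double mutant serves as the baseline, since disabling one promoter may free the other. If it repeatedly reads below the intact fusion, the region is active.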